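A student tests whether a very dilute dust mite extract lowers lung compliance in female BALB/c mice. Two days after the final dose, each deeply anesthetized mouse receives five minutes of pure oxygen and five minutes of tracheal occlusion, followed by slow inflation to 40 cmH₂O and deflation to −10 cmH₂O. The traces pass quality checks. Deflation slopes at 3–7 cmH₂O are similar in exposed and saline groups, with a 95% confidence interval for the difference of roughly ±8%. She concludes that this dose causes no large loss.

**1. How do such measurements arise, and what do the slopes represent?**

Oxygen trapped behind an occluded trachea is absorbed, leaving the lungs essentially airless. Inflation then covers their whole capacity, and the deflation slope, ΔV/ΔP, gives full-range compliance.

**2. When would similar group means be misleading, and does that apply here?**

They mislead when they come from oscillometry or from loops that begin with air in the lungs. After mite exposure, those readings can drop by just a few percent while full-range compliance drops by about a third. Her lungs were degassed, so she already has the sensitive measurement. She also took it within three days, before a deficit would have faded much.

**3. How should she analyze and report the result?**

She should keep her ordinary two-group comparison, with one slope per mouse, and state the maneuver, the difference and its interval. The interval argues against a loss much beyond 8%, so her conclusion stands for this dose and time point. No further maneuver is needed.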